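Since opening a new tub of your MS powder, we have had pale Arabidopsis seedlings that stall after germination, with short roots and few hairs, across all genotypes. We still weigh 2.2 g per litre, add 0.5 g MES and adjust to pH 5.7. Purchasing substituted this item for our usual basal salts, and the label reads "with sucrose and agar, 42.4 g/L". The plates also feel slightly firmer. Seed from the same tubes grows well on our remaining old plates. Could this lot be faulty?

The lot is very unlikely to be faulty. The substitute is a complete premix meant for use at 42.4 g/L, and most of that weight is sucrose and agar. Only about 4.4 g is MS nutrients, so your 2.2 g supplies roughly 5% of full strength, a tenth of your usual half strength. That starvation fits the pale, stalled seedlings, and the little extra agar on top of your own may explain the firmer plates.

The simplest fix is to reorder plain basal salts and carry on at 2.2 g/L. Ask purchasing to mark the item as not for substitution.

To use this tub meanwhile, weigh 21.2 g/L for half strength, add your MES and adjust to pH 5.7 before autoclaving. Check the composition on the label, but if it is the usual 30 g sucrose and 8 g agar, you will have 1.5% sucrose and 0.4% agar. Add only enough agar to reach your normal concentration, for example 6 g/L for 1% plates, and leave out your own sucrose. Sugar changes root growth, so if you normally use less, wait for the basal salts before continuing an experimental series.

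Sow fresh seed on the corrected medium beside one of your old plates, and expect healthy green seedlings within a week. Exclude any measurements from the dilute batches.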